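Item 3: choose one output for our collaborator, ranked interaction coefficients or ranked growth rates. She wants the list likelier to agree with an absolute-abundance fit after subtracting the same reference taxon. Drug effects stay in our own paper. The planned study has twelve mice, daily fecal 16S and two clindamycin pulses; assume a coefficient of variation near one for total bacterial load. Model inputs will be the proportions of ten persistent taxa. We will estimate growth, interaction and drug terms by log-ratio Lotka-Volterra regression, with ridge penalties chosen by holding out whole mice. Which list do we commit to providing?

A coefficient of variation near one means that total load commonly differs severalfold between samples, so its fluctuations are about as large as its mean. In the absolute model, each interaction contributes a coefficient times a taxon's proportion times total load. Taking log ratios removes load from the response, but leaves it in those predictors. A regression on proportions therefore replaces a strongly varying multiplier with a constant. A constant would preserve the interaction ranking, but here the omitted variation is comparable to the interaction signal itself. Because clindamycin probably changes load and composition together, that error can also rescale different taxa's coefficients unequally.

Growth terms look safer because load does not multiply them. However, they are estimated as intercepts, and the ten proportions sum to one. Adding a constant to a taxon's growth term and subtracting it from all ten of its interaction coefficients leaves every prediction unchanged. The absolute fit can separate these terms because total load varies, and a coefficient of variation near one gives it substantial leverage. The proportional fit leaves that separation to the ridge penalty. With an unpenalized intercept, reported growth absorbs the average interaction effect in its row. For persistent taxa, growth and total interaction effects roughly balance over time, so this contamination can be as large as the growth differences being ranked. Holding out mice cannot distinguish equivalent predictions.

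The same ambiguity affects interactions, but its relative size differs. Each row loses one common offset while retaining nine contrasts, so 81 of the 90 interaction dimensions remain identifiable in principle. If coefficients vary in sign and include strong self-limitation, the row mean is small beside their spread, roughly a third for ten independent entries. Twelve mice sampled for a few weeks provide a few hundred transitions for about a dozen predictors per equation, enough to average down some load noise, though not its systematic bias. None of the nine growth differences is separately identifiable at any sample size.

Commit to the ranked interaction coefficients, relative to the agreed reference taxon. Load covarying with composition remains a risk, but they are the likelier list to agree.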